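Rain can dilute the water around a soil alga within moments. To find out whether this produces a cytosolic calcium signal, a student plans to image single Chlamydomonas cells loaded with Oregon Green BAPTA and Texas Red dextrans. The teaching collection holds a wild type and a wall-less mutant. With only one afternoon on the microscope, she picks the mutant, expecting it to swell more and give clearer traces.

Flat traces from this mutant could wrongly suggest that the species has no calcium response to dilution. Wall-deficient cells can be silent here despite being more responsive to salt. Use the walled wild type, in which roughly half to two-thirds of cells should spike. Replace the buffer abruptly with deionized water plus 50 µM CaCl₂. The signals are small, so score green/red ratios more than 3% above baseline for at least two consecutive frames. Evidence for the strain difference is thin, and anyone testing the mutant should image walled cells alongside it.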